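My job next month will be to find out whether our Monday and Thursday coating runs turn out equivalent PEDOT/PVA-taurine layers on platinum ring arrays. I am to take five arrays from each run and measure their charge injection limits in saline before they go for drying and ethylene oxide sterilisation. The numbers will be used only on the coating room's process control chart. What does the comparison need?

The sterilisation step makes me pause, because this coating has a lower injection limit once it has been dried and gassed. If I were supplying pre-implant baselines, I would have to measure after that treatment and full rehydration.

But my numbers only go on the process chart, and the question is whether the runs are alike when they leave fabrication. A loss that happens afterwards cannot change that answer. Fresh arrays are the right thing to measure.

What matters most, then, is treating the runs identically. I will give every array 24 hours in buffered saline and use charge-balanced biphasic pulses with 100 microsecond phases throughout. At each site I will turn up the current until the voltage at the end of the cathodic phase, less the access voltage, is −0.6 V against Ag/AgCl. That current times phase width, over geometric area, gives the limit. I will average sites within each array, then compare the runs against our usual control limits. I am keeping the schedule and charting the as-fabricated values.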